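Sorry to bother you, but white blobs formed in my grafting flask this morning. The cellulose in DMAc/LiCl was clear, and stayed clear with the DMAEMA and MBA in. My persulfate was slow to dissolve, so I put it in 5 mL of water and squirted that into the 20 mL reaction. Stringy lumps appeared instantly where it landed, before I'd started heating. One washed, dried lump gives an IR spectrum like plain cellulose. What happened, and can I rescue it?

The water almost certainly precipitated your cellulose. DMAc/LiCl tolerates very little, and you brought the mixture to about 20%, with far more where the squirt landed. Instant strings before heating and a plain cellulose spectrum both fit.

I'd restart. The lumps are unlikely to redissolve in that much water, and heating to remove it would start polymerizing the DMAEMA and MBA around them. If the cellulose is precious, precipitate the rest with water, wash thoroughly, exchange through methanol into dry DMAc, and redissolve it in DMAc with about 8% dry LiCl. Use fresh monomer and initiator.

Next time, dissolve ammonium persulfate in about 1 mL of dry DMSO at room temperature just before use, and add it dropwise with fast stirring. If you were using potassium persulfate, its much lower solubility explains the slow dissolving. Failing that, 100 mg of the ammonium salt dissolves in about 0.2 mL of water, which is only 1% of your reaction. AIBN dissolves directly in DMAc, but is poorer at generating radicals on cellulose, so expect more ungrafted polymer.

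Try a scaled-down addition on 1 mL of cellulose solution first. If it stays clear for ten minutes, go ahead with the nitrogen-purged batch and heat to 60 to 70 °C.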